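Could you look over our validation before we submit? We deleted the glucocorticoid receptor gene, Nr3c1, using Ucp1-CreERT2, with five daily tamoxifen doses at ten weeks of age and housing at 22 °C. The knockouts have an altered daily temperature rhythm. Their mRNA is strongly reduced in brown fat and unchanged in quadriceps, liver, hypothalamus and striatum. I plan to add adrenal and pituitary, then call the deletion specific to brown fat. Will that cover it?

Neither of your brain samples tests the choroid plexus, where Ucp1-CreERT2 can recombine in a small fraction of cells. Your receptor is widely expressed, so that matters, and adding adrenal and pituitary leaves the gap open.

Before extending the panel, cross your line to Rosa26-tdTomato and give the same five doses at ten weeks and 22 °C. Include Cre-negative and uninduced controls. Inspect organs broadly for fluorescence, then section them, retaining the plexus within the ventricles.

Let that map determine your dissections. Test each positive site for recombined Nr3c1, since the reporter may recombine more easily. If an additional deletion could plausibly affect the rhythm, confirm with a second driver or local deletion.

If you submit first, write: "Nr3c1 mRNA was reduced in brown fat but not detectably in quadriceps, liver, hypothalamus or striatum. This line has been reported to recombine a reporter in a small fraction of choroid plexus cells, which we did not examine."

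That observation rests on little evidence and does not show that your receptor is lost there.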